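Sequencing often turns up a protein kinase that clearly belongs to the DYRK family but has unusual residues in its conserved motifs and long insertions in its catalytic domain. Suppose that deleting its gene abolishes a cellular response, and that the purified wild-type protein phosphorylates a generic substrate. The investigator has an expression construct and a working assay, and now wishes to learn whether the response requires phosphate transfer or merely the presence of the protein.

This question calls for an inactive mutant, which must be chosen by measurement. The customary choice replaces the ATP-binding β3 lysine with alanine and brings most kinases close to background. In a divergent DYRK, however, that mutant can retain about half of wild-type activity. It can be strongly dominant negative at the same time, while far less active mutants leave cells unaffected. A phenotype may reflect expression, partner binding and substrate differences, so it cannot certify inactivity.

Begin by building several candidates together: the lysine mutant, an activation-loop tyrosine-to-phenylalanine mutant, substitutions at atypical activation-loop residues and, on general grounds, a catalytic-aspartate mutant. Test changes that restore consensus residues as well, since the canonical residue may impair a divergent enzyme more than alanine does.

Next, screen generic substrates with wild type and run a time course to find linear conditions. Assay all the proteins together in equal amounts, beside a mock purification. Use one unsaturated exposure, a shared linear axis and enough replicates to resolve a twofold difference. For each mutant, calculate:

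Percentage activity = 100 × (mutant − mock) / (wild type − mock).

Adopt a well-behaved mutant that measures near background. Such a mutant also argues against a shared contaminant as the source of any activity in the others.

Finally, set activity beside expression and phenotype for every construct. Measure transgene and total transcript, because ectopic expression may lower endogenous expression, and measure protein where possible. If the response is growth arrest, test viability, since an inactive but toxic protein can imitate the active enzyme. Confirm residual activity on a native substrate if one is known.

The evidence for this lysine tolerance is narrow, and its frequency and structural basis are uncertain. The panel shows whether it applies to the enzyme at hand. For conventional kinases, near-background activity remains the reasonable expectation.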